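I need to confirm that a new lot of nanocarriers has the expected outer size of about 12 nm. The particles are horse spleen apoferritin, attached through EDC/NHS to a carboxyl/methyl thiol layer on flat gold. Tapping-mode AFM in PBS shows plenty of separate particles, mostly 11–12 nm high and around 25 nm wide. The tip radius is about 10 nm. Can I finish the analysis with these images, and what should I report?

AFM measures a particle as it sits on its support, so the result reflects its size in solution only if attachment leaves it largely intact. That condition can fail for membrane vesicles. A partly hydrophobic EDC/NHS layer can flatten them and may rupture them or miss the large ones, which makes poly-L-lysine/glutaraldehyde on mica a better starting point for such samples.

Apoferritin, however, is a rigid protein shell with no membrane to spread or burst. Surface choice matters much less for it, so go ahead with your images.

Level each scan using the background, with particles masked out. Measure about 100 isolated particles from the local baseline to the peak, and report the mean height and standard deviation, along with the buffer and attachment chemistry.

Use height as your size estimate. The widths are inflated by a tip comparable in size to the protein, and a correction meant for particles much taller than the tip radius would be unreliable. Heights of 11–12 nm agree with the size you expected.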